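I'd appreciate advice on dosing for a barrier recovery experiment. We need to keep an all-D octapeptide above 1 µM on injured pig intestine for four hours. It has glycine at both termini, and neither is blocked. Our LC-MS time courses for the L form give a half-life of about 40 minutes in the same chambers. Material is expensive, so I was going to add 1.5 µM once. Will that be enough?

It probably won't. Your terminal glycines are identical in the L and D versions and remain open to trimming, so budget for only a doubled half-life, around 80 minutes. Your dose would then cross below 1 µM in about 47 minutes.

1. Calculate the starting concentration as target × 2^(interval/half-life). A single dose covering 240 minutes requires 8 µM. Alternatively, start at 2 µM and add another 1 µM at 80 and 160 minutes, using half as much material. Both schedules only just meet your target, so add headroom.

2. Measure the decay before committing. Evidence for doubling is sparse, and other groups' results vary. Take five or six samples across 160 minutes, fit ln(concentration) against time, and use −0.693/slope if the plot is linear. A 40-minute half-life would require top-ups twice as often.

3. Measure products shortened from each end and from both, as the D form may favor a different one. Test the main products together with the parent in your recovery assay. Fragments can inhibit at large excess, although their effect at naturally formed levels is uncertain.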